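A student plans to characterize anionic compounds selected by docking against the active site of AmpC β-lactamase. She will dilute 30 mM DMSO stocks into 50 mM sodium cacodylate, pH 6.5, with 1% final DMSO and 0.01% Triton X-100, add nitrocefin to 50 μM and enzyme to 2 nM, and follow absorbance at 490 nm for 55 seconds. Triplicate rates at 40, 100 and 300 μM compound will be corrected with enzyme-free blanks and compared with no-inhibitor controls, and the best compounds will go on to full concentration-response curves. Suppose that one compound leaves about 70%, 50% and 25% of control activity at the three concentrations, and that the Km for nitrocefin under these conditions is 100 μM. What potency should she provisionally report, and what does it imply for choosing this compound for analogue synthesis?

I'll first see whether the three points agree. For simple inhibition, fractional activity is 1/(1 + [I]/IC50), so 70%, 50% and 25% imply IC50 values of about 93, 100 and 100 μM. That fits one curve with a Hill slope near one.

At these concentrations I have to consider colloidal aggregation, to which AmpC is quite susceptible. To explain the result, though, particles would have to sequester much of the enzyme despite 0.01% Triton X-100, which usually suppresses that behaviour. Aggregators also often give steep curves, and this one is ordinary. Detergent-resistant aggregation is possible, but nothing here points to it.

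I also wonder about substrate depletion, since AmpC turns over nitrocefin quickly. Assuming a few hundred turnovers per second at saturation, I roughly estimate that the control could consume 20–30% of its substrate in 55 seconds. Fitting the whole trace would then inflate the IC50 by around 10%, too little to alter a decision, and using the early slope reduces even that.

I would provisionally report an IC50 of about 100 μM at 50 μM nitrocefin. Assuming competitive inhibition, Ki = 100/(1 + 50/100), or about 67 μM, which I'd round to 70 μM. Docking suggests that mechanism, but these data don't establish it. This is a weak but credible hit and a reasonable starting point for analogues, especially if it is small and easy to modify: the binding energy is roughly 5.7 kcal/mol, or a respectable 0.28 per heavy atom for a 20-heavy-atom compound. She should advance it to the full curve, vary nitrocefin to confirm competition, and rank it against her other hits before committing to synthesis.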